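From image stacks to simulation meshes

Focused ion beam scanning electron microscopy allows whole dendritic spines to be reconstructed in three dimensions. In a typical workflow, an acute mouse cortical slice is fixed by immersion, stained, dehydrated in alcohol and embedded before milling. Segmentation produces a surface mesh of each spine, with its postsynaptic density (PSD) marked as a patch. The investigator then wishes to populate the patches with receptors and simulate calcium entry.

However fine its voxels, a stack records the tissue as processing left it. Heads in such slices can be nearly a fifth narrower than after high-pressure freezing, and so lack almost half their volume, even though PSDs are unaltered. A given influx into the raw mesh then produces a concentration change about 1.8 times too large. Enlarging the entire mesh repairs the volume but adds about 50% to every receptor patch.

Resize the structures individually. As a first estimate, expand heads by 1.22 along each axis, giving 1.49 times the membrane area and 1.81 times the volume. Hold each PSD at its measured area, and exclude necks from the expansion.

The effect has not been found consistently, and factors depend on the whole protocol. To verify yours, high-pressure freeze and freeze-substitute tissue from the same animals, then compare heads and PSDs separately. Corrected sizes should match the frozen distribution from the smallest spines to the largest. Finally, simulate both the original and the resized meshes to learn which conclusions change.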